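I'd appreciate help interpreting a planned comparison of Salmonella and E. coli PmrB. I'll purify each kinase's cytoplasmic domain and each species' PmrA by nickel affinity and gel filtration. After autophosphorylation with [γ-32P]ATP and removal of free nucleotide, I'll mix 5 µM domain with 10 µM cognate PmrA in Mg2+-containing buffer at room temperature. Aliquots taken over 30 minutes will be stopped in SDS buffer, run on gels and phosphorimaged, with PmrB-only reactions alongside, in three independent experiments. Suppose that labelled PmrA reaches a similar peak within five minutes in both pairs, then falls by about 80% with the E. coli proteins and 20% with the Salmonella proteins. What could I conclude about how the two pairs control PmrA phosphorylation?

You could conclude that both PmrB domains readily phosphorylate their cognate PmrA, but that the phosphate is removed much faster in the E. coli pair. The main difference under these conditions is therefore in how long PmrA stays phosphorylated, and stronger phosphatase activity of E. coli PmrB is the most likely explanation.

Because you remove free ATP, you are following a single load of label. The rise reflects transfer from PmrB, and the fall reflects net loss that cannot be replenished once the donor is spent. Similar early peaks indicate that transfer works well in both pairs, although they do not establish identical transfer rates. If the decline is roughly first order over about 25 minutes, the apparent half-lives are roughly 11 minutes for E. coli and 80 minutes for Salmonella, a difference of about sevenfold. Your PmrB-only reactions show how stable the donor's label is, and the PmrB band in the mixtures will show whether label is returning to the kinase.

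A contaminating protease could also make the PmrA band fade, but it would have to survive two purification steps and then destroy most of a 10 µM substrate within half an hour at room temperature, reproducibly and mainly in one pair. Preparations that contaminated would usually show obvious breakdown during purification, and cleavage would often produce smaller labelled bands. Dephosphorylation on this timescale is ordinary behaviour for these proteins, so I would read the decline as phosphate loss.

Since each reaction contains a cognate pair, the result describes the pair, including any intrinsic hydrolysis by PmrA. To assign the difference specifically to PmrB, you could next compare both domains against the same isolated phospho-PmrA, alongside PmrA alone. As it stands, your result would support the view that the E. coli pair switches PmrA off more quickly.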